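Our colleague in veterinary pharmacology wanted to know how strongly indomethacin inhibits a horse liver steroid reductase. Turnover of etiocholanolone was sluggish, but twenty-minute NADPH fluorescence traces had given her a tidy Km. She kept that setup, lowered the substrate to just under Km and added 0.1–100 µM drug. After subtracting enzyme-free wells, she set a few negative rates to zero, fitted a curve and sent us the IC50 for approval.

This IC50 should not be approved. The negative rates mean that blanks lost signal faster than reactions, and setting them to zero disguises that as complete inhibition. Indomethacin dims NADPH while shrinking an already small slope, which the Km experiment never tested. Calibrating NADPH at each dose would leave negative rates negative.

She should measure the steroid product, which has essentially no background.

1. Confirm that the horse enzyme makes one product, and find an interval over which it accumulates linearly.
2. Repeat the series in triplicate with solvent controls and drug-containing blanks, stopping everything at that interval with cold acetonitrile.
3. Add methyltestosterone as internal standard, spin, dilute with buffer, extract with tert-butyl methyl ether, dry and silylate.
4. Quantify by GC-MS against authentic product, checking separation from substrate and that blanks contain no product.
5. Calculate v = [product]/time and fit 100 × v/v₀ = 100/[1 + ([I]/IC50)^h], with uninhibited rate v₀ and slope factor h.

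Evidence for this approach comes from one enzyme system, so she should record fluorescence and measure product in the same wells.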